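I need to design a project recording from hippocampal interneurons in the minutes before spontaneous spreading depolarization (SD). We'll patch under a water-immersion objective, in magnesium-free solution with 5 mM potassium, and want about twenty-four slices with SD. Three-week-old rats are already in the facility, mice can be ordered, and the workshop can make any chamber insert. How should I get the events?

Everything hangs on something that I must wait for, and it's tempting to think that any sufficiently excitable tissue will deliver it. But the same push can send different preparations into different kinds of activity, so I need a rate that matches both my animal and my apparatus.

The convenient choice would be the young rats, submerged to suit the objective. That would give me plenty of bursting and possibly months without a usable recording. Rats can give SD in an interface chamber, but that excludes my objective, and a potassium puff would bypass the natural lead-up that I want to study.

Species and chamber largely make this decision for me. Submerged rat slices give little or no SD, even when young and superfused on both sides, while about 75% give seizure-like events. Mouse slices give SD in about 80% of cases with two-sided flow and about 20% without, probably owing to the difference in oxygen supply.

I'll order mice and have an insert made for flow above and below, at 5–7 mL/min and 32°C. I'll budget at least thirty horizontal slices of 350 μm, plus extras for lost seals. I'll patch in CA3, where SD usually starts, and record for an hour, as first events take about 35 minutes. A DC field electrode and transmitted-light imaging will confirm each SD by its large shift and travelling wave.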